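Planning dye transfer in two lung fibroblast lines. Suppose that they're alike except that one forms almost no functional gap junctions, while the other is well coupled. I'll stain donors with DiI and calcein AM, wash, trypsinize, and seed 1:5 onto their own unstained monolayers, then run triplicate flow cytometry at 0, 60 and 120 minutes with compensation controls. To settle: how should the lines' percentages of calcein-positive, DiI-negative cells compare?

The cytometer will count any event that is green without being DiI-bright, so I need to ask how a recipient could turn green. Calcein AM is cleaved inside donors to charged calcein, which passes through gap junctions but crosses membranes poorly. DiI stays largely in donor membranes.

What would I see with no junctions at all? Leftover calcein AM could load the monolayer directly, but it would have to survive washing, trypsinization and resuspension in appreciable amounts. That seems unlikely, and calcein leaking from donors is greatly diluted and cannot readily re-enter cells. Vesicle uptake should add little in two hours, and donor-recipient doublets would be DiI-positive.

Could poorly DiI-stained donors pass as recipients? They make up only a sixth of the cells, so a large fraction would have to escape staining to matter, and they would already be visible at time zero.

Could real transfer be hidden because trypsin disrupts junctions? Donors do need to settle and dock new channels, but fibroblasts generally manage that within an hour or so, making this a short lag.

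I expect both lines to start near zero. The well-coupled line should show a clear rise in calcein-positive, DiI-negative cells by 60 minutes and more by 120, plausibly reaching tens of percent as a rough estimate. The junction-deficient line should stay near background, so the well-coupled line will be clearly higher at both later times.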